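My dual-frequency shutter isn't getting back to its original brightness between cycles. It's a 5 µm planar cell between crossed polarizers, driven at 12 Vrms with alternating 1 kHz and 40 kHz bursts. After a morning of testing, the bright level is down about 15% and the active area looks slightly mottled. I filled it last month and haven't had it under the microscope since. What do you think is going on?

My best bet is that cycling has left trapped tilt or twist domains, which scatter light and look mottled. Before disturbing anything, inspect it between crossed polarizers, comparing the active area with the undriven margin. Then leave it off for half an hour and look again.

1. Fine lines or sharply bounded patches indicate trapped domains. Heat about 10 °C above clearing and cool slowly without a field. To limit recurrence, lengthen the 40 kHz burst and add a brief pause at zero volts.

2. Quick recovery on cooling points to heating. The crossover frequency rises steeply with temperature, so 40 kHz may no longer restore planar alignment properly. Reduce the duty cycle, hold the temperature steady, and check the crossover. A higher frequency can help, but adds heat.

3. Blotches that fade over hours suggest ionic charging, especially if an unsealed cell has absorbed moisture. Use whole cycles in each burst, keep the DC offset to a few millivolts, and rest the cell with its leads shorted.

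If the same patches survive both resting and annealing, the alignment layer is probably damaged, so fill and seal a fresh cell.

On the next run, log transmission with the drive off as well as after each 40 kHz burst. That separates an incomplete reset from a lasting change in the cell.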